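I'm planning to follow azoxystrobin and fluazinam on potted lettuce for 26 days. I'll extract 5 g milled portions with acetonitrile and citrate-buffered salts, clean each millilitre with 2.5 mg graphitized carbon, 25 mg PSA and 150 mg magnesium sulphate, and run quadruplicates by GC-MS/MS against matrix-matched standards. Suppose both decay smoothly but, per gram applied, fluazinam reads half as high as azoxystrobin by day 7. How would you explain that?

I'll start with how big a rate difference this needs. A twofold gap in seven days means an extra loss of about 0.1 per day. If azoxystrobin had a half-life of, say, four days, fluazinam would need one of about 2.5 days. That is an ordinary difference between fungicides on leaves. Growth dilutes both equally, so it cancels from the ratio.

Could the cleanup be removing half the fluazinam instead? Graphitized carbon retains flat aromatic molecules, and standards added to finished extract would not correct that. But 2.5 mg per millilitre is a light dose, lettuce pigments compete for it, and fluazinam's heavily substituted rings are twisted out of plane. PSA is another candidate, because fluazinam is weakly acidic. The 25 mg offers roughly tens of micromoles of amine against nanomoles of analyte, so capacity is ample, but fluazinam, with a pKa near 7, should bind much less strongly than the carboxylic acids PSA is meant to remove. I could believe a modest loss more readily than half. Also, a constant fractional loss would already show on day zero, and would not open a gap over time.

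Fluazinam can also degrade in a hot GC inlet. Matrix-matched standards experience much the same loss, though, so it should largely cancel as long as their response is stable and they cover the low concentrations.

My reading is that fluazinam really dissipates faster, by roughly 0.1 per day if the starting deposits per gram applied were equal. Photolysis and plant metabolism, including nitro reduction and glutathione displacement of its activated chlorine, are plausible routes, although these data cannot separate them. I would confirm that the ratio starts near one and keeps falling, to about a quarter by day 14. Only if it were already near a half just after spraying would I turn to deposition or recovery, using a spike added before extraction.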